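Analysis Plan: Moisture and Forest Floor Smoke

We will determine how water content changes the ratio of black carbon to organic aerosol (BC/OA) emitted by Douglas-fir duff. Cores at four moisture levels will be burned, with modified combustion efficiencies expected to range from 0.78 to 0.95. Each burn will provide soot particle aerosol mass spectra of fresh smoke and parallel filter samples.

For all cores, BC will equal (C₁ + C₂ + C₃ + C₄)/(RIE × CE), using nitrate-equivalent ion signals, a matching four-ion relative ionization efficiency (RIE), and collection efficiency (CE). We will divide by concurrent laser-on OA.

C₅⁺ and all heavier clusters will be excluded. During smoldering they probably arise from laser charring of organics, with C₅⁺ foremost, and can exaggerate BC roughly tenfold. Including them could create a false moisture effect. Because validation remains sparse, we will check the ratios against thermal-optical filter measurements across the moisture range.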